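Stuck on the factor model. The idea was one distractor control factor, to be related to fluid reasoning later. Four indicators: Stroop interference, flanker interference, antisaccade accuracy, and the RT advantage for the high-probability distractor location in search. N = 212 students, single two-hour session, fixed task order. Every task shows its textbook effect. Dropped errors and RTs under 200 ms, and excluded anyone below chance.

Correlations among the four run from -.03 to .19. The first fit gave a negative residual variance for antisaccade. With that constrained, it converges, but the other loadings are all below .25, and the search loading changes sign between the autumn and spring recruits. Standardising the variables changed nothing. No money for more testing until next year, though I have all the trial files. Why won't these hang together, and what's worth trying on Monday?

Most likely my three RT difference scores are too unreliable to correlate. A textbook group effect needn't vary much between people, and subtraction leaves mostly noise. Antisaccade is probably the only reliable indicator, and with so little shared variance the model is barely identified, hence the negative residual and flipping sign. The tasks may also tap different things. The search score mixes learning with distractibility, since people who are captured more have more to suppress, so higher needn't mean better control. Standardising can't change either problem.

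On Monday I'll compute split-half reliabilities over a few thousand random splits, with Spearman-Brown correction, overall and by cohort. I'll repeat this without bivariate outliers on the odd versus even plots, since a few extreme people can prop up reliability. Values below about .5 point to measurement, while values above .7 suggest separate abilities. I've only trimmed fast RTs, so I'll also cut those beyond about 3 SDs per person and condition, and check scatterplots for near-chance performers and late-session fatigue.

Next I'll fit a hierarchical model to the trials, which estimates correlations allowing for trial noise, though the intervals may be wide. Including distractor-absent search trials lets it estimate capture (rare-location minus absent RT). I'll credit a search correlation to learning only if it survives both partialling out capture and removing outliers. Scoring Stroop and flanker on speed and accuracy together is worth one try, labelled exploratory. Raw mean RTs would cohere, but mostly through general speed.

If nothing emerges, I'll drop the factor, report the reliabilities with and without outliers, and relate antisaccade alone to fluid reasoning as a single task. Next year's money can go on measures built for individual differences, such as selective visual arrays or the Stroop and flanker Squared tasks.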